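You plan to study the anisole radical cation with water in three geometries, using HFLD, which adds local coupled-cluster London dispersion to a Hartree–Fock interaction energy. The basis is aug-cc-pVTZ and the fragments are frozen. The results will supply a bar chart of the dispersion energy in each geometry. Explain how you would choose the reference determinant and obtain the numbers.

Model answer. This is a composite method in which one component needs a restricted determinant. Extending such a requirement to the other component can cost accuracy. For aromatic radical cations with water, totals built on quasi-restricted Hartree–Fock energies typically err by nearly 1 kcal/mol, whereas unrestricted energies do better, possibly because they include spin polarization.

That loss reaches a result through the Hartree–Fock term, however, and the chart shows dispersion alone. The totals may well be affected, but none is being reported. Dispersion needs a restricted determinant in any case, and barely depends on which one is used.

The ordinary restricted calculation is therefore right. Generate quasi-restricted orbitals for each geometry, define the cation and water as the two fragments, run HFLD with the same tight settings throughout, and plot the three dispersion energies directly.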